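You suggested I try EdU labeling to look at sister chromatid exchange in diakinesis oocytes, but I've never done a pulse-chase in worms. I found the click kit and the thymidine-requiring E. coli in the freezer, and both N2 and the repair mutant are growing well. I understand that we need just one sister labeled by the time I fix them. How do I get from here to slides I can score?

You get one labeled sister when a cell takes up EdU in its last mitotic S phase, then completes meiotic S phase without it. Pilot the chase in N2 first.

1. Dilute an overnight bacterial culture 1:25 into 100 ml M9 with 1% glucose, 1 mM magnesium sulfate, 1.25 µg/ml thiamine, 0.5 µM thymidine and 20 µM EdU. Grow for about 24 hours at 37°C, concentrate, and seed onto M9 agar.
2. Feed synchronized late L4s or young adults for about one to four hours at 20°C.
3. Wash well, let them crawl on OP50, then move to fresh plates, since carryover prolongs the pulse.
4. Dissect at roughly 36, 48, 60 and 72 hours as a starting series.
5. Fix in formaldehyde, freeze-crack into cold methanol, and wash in PBS with Tween. Click for 30 minutes with fresh buffer additive, wash, add DAPI and mount.
6. Image the last three oocytes with 0.2 µm steps, using deconvolution or super-resolution.

If both sisters are labeled, chase longer. If many chromosomes are blank, you've probably overshot. Score blind, counting label switches between sisters only in clearly resolved chromosomes, and remember that interhomolog crossovers also move label.

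Time the mutant separately because its progression may differ. Fix a few worms straight after the pulse too, as bright distal nuclei confirm that feeding and detection worked.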